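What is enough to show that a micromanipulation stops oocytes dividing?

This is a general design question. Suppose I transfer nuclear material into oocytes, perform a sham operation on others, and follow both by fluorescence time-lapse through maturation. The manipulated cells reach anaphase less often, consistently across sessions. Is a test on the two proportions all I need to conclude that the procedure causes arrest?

The standard practice is to film shams identically and blame any difference on the procedure, but this assumes that the procedure leaves sensitivity to imaging unchanged. Manipulated oocytes might divide well in an incubator and fail only under the microscope. Such a failure would be both repeatable and statistically significant.

Use four groups from each batch: sham filmed, manipulated filmed, sham unfilmed and manipulated unfilmed. Treat them alike otherwise, including the reporter. Assess polar bodies at a common time and use spreads to establish that segregation occurred.

Now ask how far the manipulated proportion falls below the sham proportion in each condition. The unfilmed shortfall measures the procedure's own effect, and any additional shortfall with filming measures its interaction with imaging. Call the failure wholly imaging-dependent only if the confidence interval for the unfilmed shortfall rules out a meaningful defect.

Be especially wary when filmed shams mature below your usual rate, although good shams are no guarantee. Without unfilmed data, limit your claim to less frequent anaphase during imaging and mention possible sensitization.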